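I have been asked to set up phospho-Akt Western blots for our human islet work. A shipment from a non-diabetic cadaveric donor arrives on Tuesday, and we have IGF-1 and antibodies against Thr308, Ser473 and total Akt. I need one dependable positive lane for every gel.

These lysates will come from islets stressed by isolation and shipping. Such islets often have chronic mTOR/S6K1 feedback on IRS proteins, so IGF-1 may barely activate Akt, even without diabetes. I should damp mTOR while stimulating. After overnight recovery, I will give MSDC-0160 (piloting 10, 20 and 50 µM) with 100 ng/mL IGF-1 for 90 minutes at 37°C in serum-containing medium. Results differ between laboratories, so I will check that the combination lifts phospho-Akt/total Akt at both sites above vehicle and each agent alone.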